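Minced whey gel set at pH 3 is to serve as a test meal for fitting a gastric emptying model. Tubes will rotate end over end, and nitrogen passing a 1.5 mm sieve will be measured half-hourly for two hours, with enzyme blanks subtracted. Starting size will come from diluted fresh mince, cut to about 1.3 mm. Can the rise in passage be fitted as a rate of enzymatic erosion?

Nitrogen from the pepsin itself could inflate passage, but the blanks account for it. More consequential is the assumption that the units counted beforehand remain separate during the experiment. Where particles can attach to one another, a mesh sorts assemblies, and passage can increase simply because those assemblies loosen.

In this model, the starting diameter would describe single fragments and understate what meets the sieve. Any delay caused by their sticking together would be absorbed into the erosion constant. The fit might look good while describing the wrong process, and the constant might fail under more vigorous mixing.

Minced pH 3 whey gel is sticky, and on limited evidence about a fifth can remain on the sieve through 90 minutes of tumbling, although equally fine pH 5 mince passes. Persistent clumps are the probable reason, so the rise should not yet be fitted as erosion.

Add an imaging tube at every time point. Pour it gently into a dish and photograph it immediately in its own fluid, treating each clump as one object. Next, dilute and disperse that material for another photograph. Divide the intact area-weighted median diameter by the dispersed one, and measure free amino groups alongside. A ratio falling towards one as passage rises, with little further hydrolysis, would favour clump separation. Use the undisturbed sizes to model sieving, and reserve the dispersed sizes for estimating erosion.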